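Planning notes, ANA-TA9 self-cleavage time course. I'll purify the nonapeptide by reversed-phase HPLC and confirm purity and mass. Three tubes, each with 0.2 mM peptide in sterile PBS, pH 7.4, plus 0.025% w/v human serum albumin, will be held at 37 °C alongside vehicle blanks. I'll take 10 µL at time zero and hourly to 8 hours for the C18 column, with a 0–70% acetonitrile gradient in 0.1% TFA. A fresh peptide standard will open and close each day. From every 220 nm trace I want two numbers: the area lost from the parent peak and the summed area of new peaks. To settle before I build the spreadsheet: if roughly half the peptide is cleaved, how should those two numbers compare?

Absorbance at 220 nm comes mainly from peptide bonds and aromatic side chains. One cut removes one of the nonapeptide's eight bonds and preserves the side chains, so the products keep roughly 90% of the absorbance. Further cuts lower this, and very small polar fragments may disappear into the solvent front.

Could albumin fragments inflate the sum? At 0.25 mg/mL, albumin roughly matches the peptide by mass, but it is only about 4 µM, against 100 µM of cleaved peptide. Any short fragment would therefore give only a few percent of the product signal. Adding much area would take extensive digestion of a folded, disulfide-linked protein, which is unlikely in eight hours here and would be obvious from its own shrinking peak.

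At half cleavage, the summed new area should be close to, but somewhat below, the area lost. If the parent falls from 100 to 50 units, expect roughly 40 to 45 new units, or fewer if fragments run unretained. Enter the gained-to-lost ratio, excluding albumin and other blank peaks.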